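In odor-choice tests with fruit fly larvae, the genetic controls for neuronal silencing can themselves show reduced attraction. This happens despite backcrossing, at a dose that gives maximal attraction in the background strain. The reduction can be enough to prompt a change of dose, and you could mistake it for an effect of silencing.

One possible cause is that the active silencer strain impairs attraction without a driver, which the usual comparison with an inactive silencer would miss. Residual genetic background or batch variation could also be responsible. Either way, include the driverless active silencer as a control. If controls respond weakly, your best bet is a higher dose.

1. Prepare four genotypes on one background: driver with active silencer, driver with inactive silencer, and each silencer without a driver.

2. Use about 20 plates per genotype and 50 foraging third instar larvae per plate. Test for five minutes at 90–100 hours after egg laying, or ten minutes for early third instars. Calculate preference as (O − S)/(O + S), where O and S count larvae in the odor and solvent zones.

3. If your stocks, odor or dose are new to you, first run the background strain and all three controls together, and keep the dose if they match. If any control responds weakly, try higher doses first and choose the lowest that clearly attracts all three.

4. Fix the dose and run all four genotypes together. For propionic acid, moving from 1% to 5% is workable for detecting silencing effects, although 5% is not shown to be the best dose.

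5. Use ANOVA with post-hoc tests. Conclude that the neurons contribute only if silenced larvae are less attracted than both the driverless active line and the driver with inactive silencer.

6. Confirm that another driver with the active silencer leaves attraction intact. Where possible, verify your result with a second tool, such as a receptor mutant.

The control deficit is known for Drosophila melanogaster larvae at 1% propionic acid, in UAS-TNT experiments on a w1118 background. Check before relying on controls with other stocks, odors or life stages. Your usual dose remains appropriate wherever controls match the background strain. Restrict conclusions to the dose tested, because different doses may recruit different pathways: larvae lacking the odorant receptor coreceptor ignore 5% propionic acid but keep some attraction at 1%.

By default, run all four genotypes together at a dose that clearly attracts the controls, and require silenced larvae to differ from both key controls.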